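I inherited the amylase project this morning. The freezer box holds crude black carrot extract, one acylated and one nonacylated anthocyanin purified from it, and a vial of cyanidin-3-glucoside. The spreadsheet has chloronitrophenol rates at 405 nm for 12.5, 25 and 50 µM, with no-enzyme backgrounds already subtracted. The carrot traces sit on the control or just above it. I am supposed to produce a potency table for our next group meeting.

Can I write "inactive" in that table? I can't yet, because black carrot samples can make product release look faster than it is and cancel out real inhibition. Purification doesn't exclude this. Neither do those backgrounds: if something boosts chloronitrophenol's absorbance, which remains a hypothesis, wells lacking chloronitrophenol would never show it.

My priority is therefore calorimeter time. I'll equilibrate 1 mM substrate (S0) at 37 °C, alone or with each sample at a verified 100 µM, including the cyanidin-3-glucoside. One injection will bring the enzyme to about 5 nM, or more if the runs won't finish.

Once the baseline-corrected power P has returned to zero, I'll integrate it for heat so far, Q, and overall heat, Qtot. The totals should roughly agree. Then I'll compare rates, S0 × P/Qtot, at equal remaining substrate, S0 × (1 − Q/Qtot).

Inhibition at 100 µM might just reflect the larger dose, so I also need runs at 25 µM. Reports from elsewhere conflict, and that matched comparison will check our own material. If only heat shows inhibition there, my table will use the calorimetric order.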